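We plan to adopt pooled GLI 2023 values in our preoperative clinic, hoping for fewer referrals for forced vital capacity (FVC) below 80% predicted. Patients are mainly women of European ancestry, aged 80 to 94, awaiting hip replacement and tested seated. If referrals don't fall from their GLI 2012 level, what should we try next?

Your reference draws on different mixtures of people at different ages. When the sampled portion changes, an estimate moves with it, much as a DNA replication origin seems stronger when measured nearer its signal peak. Here Europeans, with the biggest volumes, dominate the oldest data, so predictions may stay high and you could wrongly blame poor technique.

GLI 2023 probably absorbed that mix through its constant group weights. At average height, its FVC tops even the 2012 European prediction after about 78 in women and 91 in men, so referrals could rise. Before retesting anyone, calculate old percent predicted × old prediction / new prediction, and count who crosses 80% through the equation alone. Then repeat with GLI 2012 Other, and report both where decisions differ.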